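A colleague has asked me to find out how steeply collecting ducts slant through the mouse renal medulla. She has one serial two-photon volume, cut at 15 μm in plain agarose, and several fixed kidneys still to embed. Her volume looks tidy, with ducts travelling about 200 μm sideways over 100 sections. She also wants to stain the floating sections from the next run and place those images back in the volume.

That displacement would mean nearly 8°, but a drift of just 2 μm per cut would give vertical ducts the same appearance. Neighbouring planes would match well either way, and registering on the ducts could erase a real slant. Her existing volume cannot settle the angle. The remaining kidneys need spheres around them, because a sphere has the same lateral centre at every depth.

1. I will mix roughly 90 μm fluorescent agarose beads into the embedding medium, so each spans several sections. They must show in both the tomograph and the section microscope. I want a few hundred per plane, and at least 20 for an affine fit.

2. I will segment beads in each stitched plane with a U-Net and watershed, then fit a radially symmetric profile for centre, uncertainty σ and radius. Poor fits and implausible sizes get discarded.

3. I will pair nearest neighbours in consecutive planes, keeping beads present in at least two physical sections.

4. For bead b in planes i and j, the residual is r = (x_bi − x_bj) − (d_i − d_j). Holding one plane at zero, I will find all offsets d at once by minimising Σr²/(σ_bi² + σ_bj²), then repeat for y. Some beads will stay out of the fit.

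5. I will subtract the offsets before measuring any duct. Its y–z slant, from the raw displacement Δy, is arctan[(Δy − Δd_y)/Δz].

6. Floating sections get shuffled and flipped, so I will identify each by its bead pattern, align it coarsely, and fit an affine transform from its bead centres to the corrected volume.

Before reporting, I will confirm that the reserved beads stand upright, and plot the offsets with their uncertainties against depth. Drift can reach a few hundred microns, but that figure rests on one instrument, and blade pressure is only the likely cause. My plot will show how large ours is and whether it follows the cutting direction.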